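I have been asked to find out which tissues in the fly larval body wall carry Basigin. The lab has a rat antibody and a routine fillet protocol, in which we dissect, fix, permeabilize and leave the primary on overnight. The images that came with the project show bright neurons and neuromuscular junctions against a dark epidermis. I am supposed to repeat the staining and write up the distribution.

I can't call the epidermis negative yet. Fixing first can hide its Basigin while sparing the signal in neurons and neuromuscular junctions, so their brightness gives me false reassurance. I need to reverse the order. I'll put the primary on live fillets for 15 minutes at room temperature, starting at 1:100 in detergent-free saline, then rinse and fix. Later buffers get Tween-20 instead of Triton X-100, as this antibody reportedly requires, but swapping detergent won't be enough by itself. I'll keep some fixed-first fillets alongside and compare the epidermal cell borders.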